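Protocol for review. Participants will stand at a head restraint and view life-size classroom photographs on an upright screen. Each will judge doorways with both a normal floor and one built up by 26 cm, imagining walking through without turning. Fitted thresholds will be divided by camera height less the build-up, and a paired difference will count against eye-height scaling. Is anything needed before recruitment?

Comments. Differences in shoulder width will occur to most readers, but everyone serves as their own control.

The weaker point is that a perceptual theory is being tested against a yardstick nobody has checked perceptually. If the yardstick changes more on paper than it does for the observer, a correct theory can fail the test.

In this design, the subtraction assumes that eye level stays at the vanishing point. It can actually be seen well away from there, and can go up with the floor, for reasons not understood. Thresholds would then fall proportionally less than your denominator, and the resulting higher ratio would be counted against scaling. Add a measurement of subjective eye height for every participant and photograph.

1. Once passability trials finish, show both classrooms again in random order, keeping the restraint in place and the doorway at 90 cm.
2. Collect six to ten placements of a horizontal line at apparent eye level per scene, balancing upward and downward starts. Include a blank screen.
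3. Measure from that photograph's doorway base to the average placement, and multiply by the doorway's simulated distance over the screen's distance.
4. Divide each threshold by its matching height, and present subjective and geometric ratios together, with confidence intervals for both paired differences.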